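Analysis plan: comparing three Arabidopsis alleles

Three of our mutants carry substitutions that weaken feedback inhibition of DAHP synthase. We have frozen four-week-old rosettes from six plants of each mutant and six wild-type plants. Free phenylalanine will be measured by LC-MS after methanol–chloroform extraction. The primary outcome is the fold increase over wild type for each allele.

These mutants may accumulate arogenate, which becomes phenylalanine in unbuffered extracts and can inflate readings severalfold while barely affecting wild type. We will therefore separate phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10 instead of water, then redissolve dried extracts in 80% methanol containing 1 mM NaOH. Because arogenate also yields phenylalanine ions inside the spectrometer, we will resolve the compounds by zwitterionic HILIC and integrate only the peak at the phenylalanine standard's retention time. Parallel aliquots prepared with water and no NaOH will show how much each allele is affected.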